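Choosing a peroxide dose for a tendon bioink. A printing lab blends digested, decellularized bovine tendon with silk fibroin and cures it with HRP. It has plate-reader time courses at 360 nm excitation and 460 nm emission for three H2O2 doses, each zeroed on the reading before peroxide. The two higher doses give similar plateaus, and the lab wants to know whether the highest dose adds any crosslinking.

Run tendon ECM alone with HRP at every peroxide dose before ranking the plateaus.

**Reason:** The reaction can reduce ECM's background fluorescence for roughly ten minutes, and more peroxide deepens the loss. Extra di-tyrosine could therefore be offset by extra dimming, which neither starting readings nor peroxide-free blanks reveal.

**Procedure:** Match the ink's ECM concentration. At each dose, also run silk alone, the ink, and ECM without HRP to track drift. Read before and immediately after dosing, then at intervals of five minutes or less. Zero silk and ink at the start, using the post-addition reading if dilution matters. Zero ECM-only wells at the time their average is lowest, keep the curve from there onward, and record the preceding drop. Compare each ink with its summed silk and ECM curves, allowing that they may not be additive.

**Decision:** Add each drop to the corresponding ink plateau. If the ranking changes, it is unresolved. Test gelation separately.

**Limits:** The dip is known from meniscus ECM. If tendon shows none, keep your original subtraction.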